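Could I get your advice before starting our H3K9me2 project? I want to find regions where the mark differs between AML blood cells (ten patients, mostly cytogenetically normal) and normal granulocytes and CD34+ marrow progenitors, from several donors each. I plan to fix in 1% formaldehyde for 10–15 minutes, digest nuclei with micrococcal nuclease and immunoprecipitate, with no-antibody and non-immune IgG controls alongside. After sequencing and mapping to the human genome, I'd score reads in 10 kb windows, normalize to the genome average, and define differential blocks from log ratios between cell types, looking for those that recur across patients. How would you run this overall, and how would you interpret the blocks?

Let's start with what we're dividing. A window's count reflects how much DNA is present, how readily it is released, and how much H3K9me2 it carries. Our log ratio assumes that the first two cancel.

Could copy number break that? In a pure sample, a trisomy adds about 0.6 on a log2 scale and a single-copy loss subtracts 1, enough to mimic a block. But most of our patients are cytogenetically normal, and their small cryptic lesions should cover little of the genome and seldom coincide. To create recurrent blocks, the same segments would have to change in several patients. So we mask known abnormalities in the affected patients and handle sex chromosomes separately, and we expect little effect on the recurrent set.

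Next, compact granulocyte chromatin may digest and dissolve differently from blast chromatin. We can limit that by keeping fixation consistent, using protease inhibitors and titrating the nuclease to matched fragment sizes. Let's also sequence some digested input, which shows both release bias and copy number better than sparse IgG or no-antibody libraries. A difference seen against both granulocytes and progenitors is unlikely to be a quirk of granulocyte packing.

Finally, normalizing to the genome average removes any global change in the mark. That still lets us locate redistribution, although absolute changes would need a spike-in or a quantitative histone measurement.

So we can run this essentially as planned, using blast-enriched samples and a validated antibody, and merging adjacent 10 kb windows that shift consistently beyond normal donor variation. We read recurrent blocks as real regional differences in relative H3K9me2 enrichment. Those that differ only from granulocytes probably reflect maturation, while those that also differ from CD34+ cells are our best AML-associated candidates.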